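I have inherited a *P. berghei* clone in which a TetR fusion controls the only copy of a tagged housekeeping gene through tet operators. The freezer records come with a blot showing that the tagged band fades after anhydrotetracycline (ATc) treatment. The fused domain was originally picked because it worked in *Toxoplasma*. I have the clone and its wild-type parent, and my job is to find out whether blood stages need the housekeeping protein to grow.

I should run the usual comparison of this clone with and without ATc, using the lines I already have.

I did consider building a TetR-only line. I would need one, matched and in single copy, to say that the borrowed domain is active here. TetR can drive expression on its own in *P. berghei*, so neither a response to ATc nor success in *Toxoplasma* would establish that. But my question concerns the housekeeping protein. Its depletion means the same thing whichever part of the fusion was keeping the gene on.

1. I will compare the untreated clone's growth with its parent's. The switch has to supply enough protein, or I will be starting with parasites that are already sick.
2. I will repeat the blot on stage-matched samples with a loading control, to confirm depletion and learn how long it takes.
3. I will follow parasitemia for both lines, with and without ATc, from equal starting levels. The treated parent will reveal any effect of the drug itself.
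4. For each line, I will divide the treated multiplication rate by the untreated rate, then compare those ratios across independent experiments.
5. If parasites grow out late under treatment, I will check whether the protein has returned. Lost regulation could otherwise look like survival without the protein.
6. I will restrict the conclusion to blood stages. Any other stage needs its own validation, and feeding ATc to mosquitoes cannot be relied on to repress the gene in oocysts or sporozoites.

If the clone grows normally untreated, loses the protein with ATc and slows more than its treated parent, I will report that normal blood-stage growth requires the protein. If growth continues, I will note that the residual protein may be enough. In the methods, I will simply describe the line as ATc-repressible.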